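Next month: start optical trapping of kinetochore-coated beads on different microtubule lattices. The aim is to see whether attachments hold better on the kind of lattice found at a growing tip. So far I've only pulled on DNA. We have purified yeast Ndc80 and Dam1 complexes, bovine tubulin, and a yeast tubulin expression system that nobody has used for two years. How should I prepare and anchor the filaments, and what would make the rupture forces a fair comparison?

I'd start with bovine tubulin, comparing GMPCPP lattice with GMPCPP-capped GDP lattice. Both yeast complexes bind bovine microtubules. Avoid taxol, which alters the lattice.

1. Polymerize 2 to 3 µM tubulin with 1 mM GMPCPP in BRB80 for two hours at 37 °C. For GDP lattice, extend anchored seeds with about 15 µM tubulin and 1 mM GTP, then exchange directly into GMPCPP tubulin to cap. Label the lattices differently.
2. Anchor through biotinylated segments on streptavidin-coated biotin-PEG glass. Leave the test region free so that Dam1 can encircle it.
3. Attach Ndc80 sparsely to beads and supply Dam1 in solution, starting at a few nanomolar. Preload at about 1 pN, then ramp at 0.25 pN/s.
4. Match bead batch, pulling direction and loading rate, ideally within one chamber. Collect around 50 events per lattice over several days, treating trap escapes and anchor failures as censored.

Unlike DNA tethers, these attachments slide, so an axial pull may drag the bead to the end and test your cap. Record sliding force and rupture position separately, and use real growing tips as your benchmark.

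GMPCPP also favours 14 protofilaments, so grow both lattices from the same seeds. Revive the yeast system with a wild-type prep now, then use a hydrolysis-deficient mutant to confirm any difference on species-matched tubulin.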